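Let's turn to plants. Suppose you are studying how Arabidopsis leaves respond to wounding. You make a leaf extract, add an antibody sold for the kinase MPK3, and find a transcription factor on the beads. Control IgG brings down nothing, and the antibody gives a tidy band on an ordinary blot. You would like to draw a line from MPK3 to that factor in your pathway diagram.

Before you draw it, remember MPK3's relative, MPK6. Your blot tested unfolded proteins. In an extract, the antibody may grab folded MPK6 too, partners included, and IgG won't warn you.

So probe your input, IgG and precipitate for both kinases and the factor. Then, crucially, repeat everything with wounded mpk3 null leaves. Do MPK6 and the factor still come down? Then the antibody cross-reacts, and you cannot yet choose between the kinases. Are both missing from the beads, though present in the extract? Now you can say that recovering the factor requires MPK3.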